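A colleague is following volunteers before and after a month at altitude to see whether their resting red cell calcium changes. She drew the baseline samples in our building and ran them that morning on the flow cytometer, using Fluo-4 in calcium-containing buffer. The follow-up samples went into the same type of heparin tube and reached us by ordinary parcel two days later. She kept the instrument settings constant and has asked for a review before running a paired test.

Only the follow-up blood spent two days warm in heparin. During such a journey, red cells use up glucose, lose ATP and become leaky to calcium, so fluorescence can rise with no contribution from altitude. Pairing cannot remove a bias that coincides with the visit, and these data cannot separate the two causes.

She should repeat both visits using citrate-phosphate-dextrose-adenine (CPDA) tubes, filled to the mark, cooled at once and kept at 4°C, clear of the cold packs. Both sets should wait equally long, with blood from a healthy nonparticipant alongside. Losing free plasma calcium matters little, because the assay buffer restores it. Simply switching to warm EDTA would leave the cells starving.

On arrival, she should wash and stain with glucose and calcium present, acquire at a fixed time after the signal plateaus, and check hemolysis.

This advice rests on limited microscopy work, is untested in cytometry and has had mixed support elsewhere. She should first run shaken, chilled aliquots daily for three days, divide by each donor's fresh reading, and confirm that drift is well below the anticipated altitude effect.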